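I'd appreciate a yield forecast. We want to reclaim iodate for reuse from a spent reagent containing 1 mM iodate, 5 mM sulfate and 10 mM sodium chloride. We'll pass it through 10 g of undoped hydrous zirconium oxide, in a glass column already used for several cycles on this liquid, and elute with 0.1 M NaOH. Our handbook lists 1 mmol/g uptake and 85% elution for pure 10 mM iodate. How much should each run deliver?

Those handbook numbers belong to a different feed. Whenever a solid offers both loose and tight binding, changing the mixture it sees can change both how much it holds and how that amount divides between the two.

Your liquid is ten times weaker and brings a strong competitor, so the listed uptake is too high for you and the listed elution too low. Multiplying them promises 8.5 mmol, which you won't get. Subtracting the handbook's 0.15 mmol/g residue from a realistic uptake errs the other way, and might persuade you that there is nothing worth reclaiming.

Provided you rinse and recondition the bed with 0.1 M HCl after each alkaline elution (without this, uptake falls to about a quarter), expect roughly 1–4 mmol per run, which is nearly everything that binds. The portion that withstands alkali is a product of loading conditions, and little of it forms from dilute iodate with sulfate present, probably because sulfate contests those sites as well. To narrow the range, collect effluent until it settles at the feed concentration. For each fraction, multiply feed minus effluent concentration by volume, and add the results, keeping negative values where sulfate displaces iodate. Then rinse briefly, elute to completion, and compare the harvest with that sum.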